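Dear colleague,

A stripe of reporter expression in a fly embryo can vanish when you mutate one factor's binding sites, then return when you also mutate another's. The first set of sites holds off repression through the second, so the smaller change leaves a brake applied.

Something similar happens when yeast display a mammalian receptor's outer portion. Keeping a short, greasy stretch from beside the membrane can spoil both display and folding, probably through aggregation, and trimming it helps. Each time, the construct closer to nature performs worse because of something it retains. That brings me to your question.

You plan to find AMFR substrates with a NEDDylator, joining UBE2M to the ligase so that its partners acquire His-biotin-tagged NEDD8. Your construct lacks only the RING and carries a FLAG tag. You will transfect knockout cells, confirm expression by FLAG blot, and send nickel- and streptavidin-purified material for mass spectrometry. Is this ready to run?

Everything rests on one minimal deletion, and a piece you have spared can suppress what the rest could do. Your transmembrane region is the counterpart of those repressor sites and that greasy stretch. Indeed, RING-deleted AMFR barely labels anything, though whether anchoring or length is responsible is unknown. You would miss real substrates. And unlike the poorly displayed receptor, this fusion can look fine on an expression check, so your FLAG blot won't warn you.

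Please also make fusions of the cytosolic CUE domain, alone and extended through G2BR. Both label even the membrane-anchored substrate FAF2. Compare all three with unfused AMFR, blotting for total NEDD8 conjugates and modified FAF2, and screen two that pass both tests. If you have time for only one, make CUE through G2BR.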